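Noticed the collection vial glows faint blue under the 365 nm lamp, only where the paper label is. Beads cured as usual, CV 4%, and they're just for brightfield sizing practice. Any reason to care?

No, that's almost certainly the optical brightener in the paper. Most white paper contains dyes that absorb near 365 nm and fluoresce blue, and a glow confined to the label is just what you'd expect. With a normal cure and a 4% CV, your beads are fine for sizing practice.

The label does block some UV, so if you cure in the vial, keep it facing away from the lamp. Otherwise, carry on as you are.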